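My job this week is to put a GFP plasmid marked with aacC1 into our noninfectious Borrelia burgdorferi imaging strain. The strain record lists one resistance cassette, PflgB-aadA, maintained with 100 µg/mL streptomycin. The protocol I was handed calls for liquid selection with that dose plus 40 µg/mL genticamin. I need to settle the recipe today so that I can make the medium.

Could the resident marker let untransformed cells through the new drug? That is a concern when the parent carries the PflgB-aphI kanamycin cassette, which can raise the gentamicin concentration needed to stop growth about fourfold. With such a parent, I would use at least 80 µg/mL and confirm the dose on it beforehand.

My strain's only cassette is aadA, though. This streptomycin marker is not known to give B. burgdorferi any major protection against gentamicin. I expect the parent to be inhibited at around 20 µg/mL, which leaves the customary dose with its normal margin. I have no reason to change the protocol.

I will make the medium with 100 µg/mL streptomycin and 40 µg/mL gentamicin, electroporate, let the cells recover, and begin selection. As in any transformation, I will keep a no-DNA culture at the same density for the same length of time. Provided it shows no growth, I will take the motile candidates forward and check for the plasmid by PCR.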